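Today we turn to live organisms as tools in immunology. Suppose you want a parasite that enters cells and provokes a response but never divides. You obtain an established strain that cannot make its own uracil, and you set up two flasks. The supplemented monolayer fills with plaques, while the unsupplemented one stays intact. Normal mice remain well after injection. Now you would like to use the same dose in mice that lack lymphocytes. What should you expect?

A plaque appears only after repeated rounds of invasion, division and cell rupture. An intact monolayer therefore tells you that nothing grew quickly without uracil. It is a good check for revertants, but an animal may supply a little uracil, and neither flask asked what a little can do.

Strains differ enormously here. Toxoplasma cps1-1 needs roughly 30 µM to start dividing, and Rag1−/− mice reportedly tolerate it. ΔompdcΔup needs only about 1 µM. Give a million of those intraperitoneally and normal mice will control them, but in Rag1−/− mice you should expect a tenfold rise and death in two to three weeks. The parasites will still be auxotrophs. Net doublings are log2(recovered/inoculated), so that rise is just three or four doublings, spread too thinly over time for a routine plaque assay.

So measure how little is enough, always beside a strain your host tolerates. Filter fresh tachyzoites and wash them twice. Let them infect fibroblasts for an hour without uracil, at a multiplicity of 0.1, and rinse. Feed duplicate cultures zero uracil or twofold steps from 0.25 to 512 µM. After 32 hours, count parasites in 50 random vacuoles per culture, and do the whole experiment three times. Plot the means against concentration, finding where growth lifts above the zero control and where it flattens. Widen the range if you must.

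If growth begins at low micromolar levels, or well below your reference, assume slow replication in the animal. Choose the stricter strain when you need no division.

We have no proven safe threshold, and host uracil is only the probable explanation. Pilot your own dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Count free parasites and infected cells through day 12, and regrow what you recover with and without uracil. Finally, follow serum IFN-γ, IL-12 and IL-10, because inflammation can be fatal even when parasites are few.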